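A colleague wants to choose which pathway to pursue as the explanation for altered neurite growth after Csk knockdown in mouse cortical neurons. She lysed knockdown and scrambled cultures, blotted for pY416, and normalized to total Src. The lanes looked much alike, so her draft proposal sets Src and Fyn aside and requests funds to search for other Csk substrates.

It is too early to drop Src and Fyn. Csk loss can activate them near the plasma membrane while whole-lysate pY416 barely moves, probably because unaffected internal kinase dilutes the change. She should surface-biotinylate intact neurons, lyse in 1% Triton X-100 with phosphatase inhibitors, and collect the labeled proteins on streptavidin. The lysis must be free of SDS so that the kinases remain attached. She should then compare pull-down pY416 divided by input pY416 across paired knockdown and control cultures. A higher ratio with steady input would keep both kinases in contention.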